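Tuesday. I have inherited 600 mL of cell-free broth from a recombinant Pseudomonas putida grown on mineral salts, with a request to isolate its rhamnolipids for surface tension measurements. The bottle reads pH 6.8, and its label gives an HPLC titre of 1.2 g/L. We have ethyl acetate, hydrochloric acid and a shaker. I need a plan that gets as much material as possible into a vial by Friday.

Acid will protonate the rhamnolipids and send them toward the solvent, but I cannot just pour in plenty. The pH also governs how much material, probably protein, gathers between the liquids and holds product there. Both strongly acidic and nearly neutral broth encourage this interphase, and it could cost me a third to three quarters of my material.

My most important step is therefore to land on pH 3.0, coming back with NaOH if I overshoot. After saving a starting sample, I will add one volume of ethyl acetate per five of broth, shake for 30 minutes at about 250 rpm at room temperature, and centrifuge. I must measure both layers, since some solvent dissolves in water.

HPLC concentration times volume will give me the starting mass S and the organic mass O. My recovery is O/S. Finding empty water would not show that the product had arrived.

Since pH 3 is supported by only one culture system, I will try a small portion first. If a middle layer persists, I will keep it, run triplicates at pH 2, 3, 4 and 5, and choose the best recovery with the cleanest boundary.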